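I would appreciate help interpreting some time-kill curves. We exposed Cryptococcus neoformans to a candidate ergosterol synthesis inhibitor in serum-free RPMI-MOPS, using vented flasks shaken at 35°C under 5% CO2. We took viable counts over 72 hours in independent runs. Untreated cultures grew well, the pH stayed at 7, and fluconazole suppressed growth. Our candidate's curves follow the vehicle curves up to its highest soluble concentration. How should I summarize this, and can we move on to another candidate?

Cryptococcal susceptibility to membrane-directed drugs can depend on the CO2 present during exposure. A negative result obtained in room air is therefore inconclusive, since activity may emerge at tissue levels of about 5%. Your vented flasks were already at that level, so you can read these curves in the usual way.

1. Convert the counts to log10 colony-forming units per mL, and plot them against time for each concentration, showing the separate runs and the detection limit.
2. Subtract the matching vehicle value at each time to estimate growth suppression. Calculate confidence intervals with the independent run as the unit.
3. Subtract each culture's starting value to assess killing. A fall of at least three log10 units is the conventional fungicidal threshold.
4. Show fluconazole alongside, since it establishes that the assay could detect inhibition.

If the intervals exclude a useful effect, report no meaningful activity against this isolate up to the solubility limit, and state the medium, temperature and atmosphere. It is then reasonable to turn to your next candidate.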